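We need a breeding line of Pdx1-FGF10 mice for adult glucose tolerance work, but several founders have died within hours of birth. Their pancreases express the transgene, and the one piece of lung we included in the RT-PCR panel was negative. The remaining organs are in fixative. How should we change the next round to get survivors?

Most people would inject more zygotes, blaming unlucky integration. First section every stored lung lobe at several levels and probe for transgene RNA, alongside nontransgenic littermates. This construct malforms lungs in around half of founders, sometimes in just one lobe, so your negative piece settles little. FGF10 apparently sustains early lung cells that normally use the Pdx1 promoter only weakly and briefly. If lung expression recurs across founders, budget for continued losses or consider inducing FGF10 after birth, and check the lungs again in that design.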